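The fluid leaving a chip lined with kidney cells can be tested for KIM-1, a protein that signals injury. Yet some compounds kill the cells without raising it. The protein must be both made and shed, and those compounds possibly reduce shedding. Staining for dead cells exposes the damage.

Likewise, a mouse's droppings can test negative for a bacterial strain for weeks while that strain lives on in its gut. Nobody has established why, but culturing the gut contents finds it.

Both tests need the thing to be there and also to announce itself by one route. Their negatives can't tell you which condition failed.

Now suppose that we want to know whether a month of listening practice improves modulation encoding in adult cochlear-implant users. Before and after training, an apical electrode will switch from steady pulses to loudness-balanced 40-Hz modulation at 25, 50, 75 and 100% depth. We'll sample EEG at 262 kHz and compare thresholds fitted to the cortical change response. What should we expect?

Encoding is our dying cell or resident bacterium, and the change response is the announcement. The analogy can't tell us when that will fail, and the mechanism is unknown, but in implant users it usually fails at anything short of full depth, even with modulation still encoded. Expect high or unobtainable thresholds at both visits. Useful training could look worthless.

We can't open up the system as those researchers do, but the same trials hold other evidence: the 40-Hz steady-state response, which follows the modulation while it lasts. Take it from the mastoid opposite the implant, and interpolate across the pulses before filtering. At each visit, add five-minute, full-depth runs at 34, 37, 40 and 43 Hz, and confirm that the phase slope gives a delay of 30–50 ms, since artifact has almost none. Then test about 200 segments per depth with Hotelling's T². Compare the shallowest significant depths between visits, treating each as an upper bound and reporting its noise level beside it.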